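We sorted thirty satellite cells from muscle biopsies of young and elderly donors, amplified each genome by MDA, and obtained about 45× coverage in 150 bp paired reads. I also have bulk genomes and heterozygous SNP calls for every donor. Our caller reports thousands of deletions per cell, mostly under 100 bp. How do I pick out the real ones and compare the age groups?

Use nearby SNPs to expose amplification chimeras, but leave room for one discordant read. Misalignment and bad clipping make some deletion reads look normal, so a flawless-linkage rule would cost you around 30% of real events.

1. Recount support against each breakpoint's clipped-sequence consensus, and require two or more supporting reads.
2. At every linked SNP, accept at most one non-supporting read on the deletion's haplotype and no supporting read on the other.
3. Drop candidates with over 40% inverted supporting pairs, internal heterozygous SNPs averaging over 10% minor allele fraction, presence in bulk, or uninformative bulk coverage.
4. Offset the leniency cell by cell. Let T(c) be candidates with c supporting reads divided by positions with c phaseable reads. Fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and nonnegative parameters. Use the lowest support cutoff at which ΣE/ΣT, from there upward, is below 0.1. Omit cells whose fit fails or shows no decay.
5. Compare ages using k1 scaled to the genome, since only about a quarter is phaseable.

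Check the allowance by comparing recovery of phaseable inherited heterozygous deletions with zero and one discordant read permitted.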